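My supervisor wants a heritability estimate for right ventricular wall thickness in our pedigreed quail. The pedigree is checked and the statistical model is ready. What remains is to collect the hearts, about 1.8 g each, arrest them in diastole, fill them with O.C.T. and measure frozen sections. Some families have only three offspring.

Every torn heart costs me a relative, so this estimate depends on the syringe. Freezing can burst the right wall with just one stroke volume inside, and an end-diastolic fill is larger still. I will predict stroke volume as 0.175 × M^1.05 mL from heart mass M in grams, then inject half, about 0.16 mL per ventricle here. That should outline the chambers and spare the walls. The fraction is provisional, so I will inspect frozen spare quail hearts for splits, lower it if necessary, and hold it constant across families.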